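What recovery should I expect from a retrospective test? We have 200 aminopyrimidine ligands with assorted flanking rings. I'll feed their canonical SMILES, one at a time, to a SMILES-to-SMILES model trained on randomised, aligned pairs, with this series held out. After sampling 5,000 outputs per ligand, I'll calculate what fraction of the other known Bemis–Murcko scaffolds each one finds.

Your test rewards changing some atoms and leaving others alone, while the order of those atoms is set without regard to which are which. Such models appear most conservative at the start of a sequence. The probable reason is that aligned examples commonly share their first tokens, and the answer is written from that end.

Canonical strings often begin in a flanking ring, so the model will tend to preserve the ring you need changed and tinker with the aminopyrimidine. Expect low recall, perhaps around one scaffold in twenty, which would undersell the model.

Writing the shared core first could bring that to roughly a fifth, and forcing it as the decoder's prefix to nearly a quarter. Those are loose guides from thin evidence, and your series may differ.

Renumber each ligand at random until a non-canonical string opens with the aminopyrimidine atoms, as verified by _smilesAtomOutputOrder. Sample from that string at temperature 1.2, and force the opening core tokens only where they leave the flanking positions open. Keep a canonical run on a small subset, against which both core retention and recall should rise.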